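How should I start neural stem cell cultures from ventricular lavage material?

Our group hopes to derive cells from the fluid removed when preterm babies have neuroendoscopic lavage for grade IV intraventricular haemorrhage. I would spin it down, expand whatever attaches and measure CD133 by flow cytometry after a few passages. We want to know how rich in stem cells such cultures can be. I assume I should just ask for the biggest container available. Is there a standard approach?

A result from the biggest container would make this source look much poorer than it is. That container holds lavage, which gives cultures around 25% CD133-positive at passage 3. The bloody CSF that comes out before irrigation starts gives around two thirds. Tipping them together would probably pull the figure down too.

The step that matters most is therefore a conversation with your surgeon before the operation. Ask for the very first CSF to go into a dedicated, labelled 50 mL syringe while no irrigation fluid has yet entered. Don't be put off by how bloody it looks.

One workable way to culture it is to spin at 370 × g for 10 minutes and put the pellet on Matrigel. Feed with DMEM/F12 containing 1% N2, 1× B27, 0.1 mM nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of EGF and FGF, and 10 ng/mL LIF. Replace the medium after 24–48 hours and reseed at 12,000 cells/cm² when you split. Make that syringe the only source of your main culture, and run your flow at passage 3.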